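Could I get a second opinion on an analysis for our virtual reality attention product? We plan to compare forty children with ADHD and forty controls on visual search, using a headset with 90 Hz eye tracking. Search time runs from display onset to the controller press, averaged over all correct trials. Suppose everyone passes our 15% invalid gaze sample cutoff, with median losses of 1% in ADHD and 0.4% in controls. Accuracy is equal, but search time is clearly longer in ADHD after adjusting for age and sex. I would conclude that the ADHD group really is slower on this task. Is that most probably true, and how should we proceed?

Could tracking loss create this difference? I start with how the time is measured. The clock runs from display onset to a controller press. It does not depend on detecting a fixation. All correct trials count, so missing gaze samples don't decide which trials enter the average. Nobody fails the cutoff either, so it cannot have selected an unusual subset of children.

Could the children be disturbing their own view? They may blink, fidget or shift the headset, especially late in a session. But the median losses differ by only 0.6 percentage points. That is about twelve milliseconds in a two second search, even if every lost sample means lost vision. Slippage can occur without invalid samples, but nothing here suggests enough of it to explain a clear gap.

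What about trading speed for accuracy? Equal accuracy gives no sign of that, though it says less if both groups are near ceiling. It also means that keeping correct trials removes a similar share from each group. Age and sex are already accounted for.

Might a few very slow trials raise the mean? Yes, that is plausible. Children with ADHD often have more variable responses, with occasional long delays. Would that make the conclusion false? No, because those delays are real time spent completing the task. They would matter for a claim that visual scanning itself is slower. A button press also includes staying engaged, deciding and moving, and your wording covers all of these.

So I think your conclusion is very probably true. Go ahead with the planned analysis, treating each child as the unit, and report the adjusted difference with its confidence interval. State it as you have, that the ADHD group is slower on average on this task.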